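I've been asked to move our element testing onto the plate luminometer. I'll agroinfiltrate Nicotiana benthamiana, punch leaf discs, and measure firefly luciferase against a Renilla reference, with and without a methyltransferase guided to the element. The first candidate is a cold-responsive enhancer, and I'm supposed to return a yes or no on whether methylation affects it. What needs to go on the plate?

Every treated well pushes methylation upward, from a starting level I don't know. Normalizing to Renilla won't fix that. In these leaves, a reporter that a methyltransferase doesn't noticeably brighten can dim markedly when demethylated. That's known for one methylation-activated element, and it's enough to stop me reading a flat ratio as a no. I'll put dCas9-TET1cd demethylation samples beside the methyltransferase samples, use separate infiltrations for a central guide and one at each end, and give each guide matching wells with catalytically dead TET1cd.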